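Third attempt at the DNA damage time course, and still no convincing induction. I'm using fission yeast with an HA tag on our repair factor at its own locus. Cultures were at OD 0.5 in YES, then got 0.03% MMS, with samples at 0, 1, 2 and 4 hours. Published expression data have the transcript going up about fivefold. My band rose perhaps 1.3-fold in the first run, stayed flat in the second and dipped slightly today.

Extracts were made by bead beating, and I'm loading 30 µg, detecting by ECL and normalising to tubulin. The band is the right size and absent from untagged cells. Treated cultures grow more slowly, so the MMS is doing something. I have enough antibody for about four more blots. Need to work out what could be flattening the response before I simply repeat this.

My best bet is that the protein really changes little, since fivefold more mRNA may barely shift a stable pool in four hours. Before repeating, I'll check these:

- The transcript may not be rising here, as slower growth doesn't prove induction. I'll run RT-qPCR at 0, 30 and 60 minutes, including untagged cells because tagging usually replaces the 3′ UTR. If both are flat, I'll try fresh MMS under the published conditions. If only untagged cells respond, I'll check MMS sensitivity before retagging, preserving the UTR.
- ECL may be saturating. One blot of existing extracts at 5, 10 and 20 µg, normalised to total protein, will tell me.
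- Chromatin-bound protein may be lost when clearing lysates, which TCA extraction would fix.
- The tag might weaken repair, making 0.03% too harsh for induction. I'll spot parent, tagged and deletion strains on MMS, and try lower doses if the tag sensitises cells.

If RNA rises but protein stays flat, I'll look at localisation or phosphorylation instead.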